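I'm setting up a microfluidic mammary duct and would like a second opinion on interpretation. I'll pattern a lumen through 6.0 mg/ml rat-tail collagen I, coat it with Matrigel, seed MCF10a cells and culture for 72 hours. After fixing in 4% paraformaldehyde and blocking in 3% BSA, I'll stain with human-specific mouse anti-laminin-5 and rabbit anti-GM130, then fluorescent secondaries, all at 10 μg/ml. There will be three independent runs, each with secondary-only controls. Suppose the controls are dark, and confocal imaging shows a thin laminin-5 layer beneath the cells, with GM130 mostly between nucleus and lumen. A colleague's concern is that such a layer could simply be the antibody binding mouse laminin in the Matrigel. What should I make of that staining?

The Matrigel coat sits just where a deposited basement membrane would, and secondary-only controls can't reveal cross-reactivity of the primary, so I can see why your colleague asks. But what would the antibody have to bind? Matrigel's laminin is overwhelmingly mouse laminin-111, whereas laminin-5 is laminin-332, built from three different chains. A human-specific antibody would have to cross both species and isoform boundaries strongly enough to draw a clear layer. I find that unlikely, particularly as MCF10a cells readily secrete laminin-332 and 72 hours is enough time to deposit it.

I also wonder about the anti-mouse secondary picking up residual mouse immunoglobulin in the Matrigel. That would appear without any primary, though, so the dark controls dispose of it. GM130 lying between nucleus and lumen then gives me separate evidence of orientation that doesn't depend on the laminin antibody at all.

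I'd read the staining as laminin-5 deposited basally by your MCF10a cells, in an epithelium polarized with its apical side towards the lumen. A cell-free, Matrigel-coated channel given the full stain would show your colleague directly, but I'd expect it to be dark and wouldn't hold up the interpretation for it.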